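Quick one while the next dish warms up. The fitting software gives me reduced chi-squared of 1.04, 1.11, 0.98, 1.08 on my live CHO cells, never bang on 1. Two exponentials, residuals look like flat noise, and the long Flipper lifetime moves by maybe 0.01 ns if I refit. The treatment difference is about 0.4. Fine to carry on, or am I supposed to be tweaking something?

Carry on, those fits are fine. Reduced chi-squared scatters around 1 even with a perfect model, because photon counting is noisy. With a few hundred time bins, a spread of about 0.05 to 0.1 is expected, so 0.98 to 1.11 is unremarkable. Flat residuals are the more useful check, and your 0.4 ns effect is about forty times the movement on refitting. Adding a third exponential to get closer to 1 would probably just make the lifetimes less stable.

For the remaining dishes:

- Keep the model, fit window, instrument response and membrane selection the same.
- Give each dish the same warm-up, since Flipper's lifetime depends on temperature.
- Revisit a fit only if the residuals develop a clear wave or chi-squared jumps well outside your usual range at similar counts.

When you write it up, take the error bars from independent dishes or days, as the 0.01 ns only tells you that the fit is stable.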